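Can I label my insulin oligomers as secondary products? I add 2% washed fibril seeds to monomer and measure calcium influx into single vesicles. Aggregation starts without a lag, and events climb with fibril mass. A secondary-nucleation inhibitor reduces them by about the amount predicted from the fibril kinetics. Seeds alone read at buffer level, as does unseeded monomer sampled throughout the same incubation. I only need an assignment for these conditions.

Yes, that is the reasonable assignment.

Inhibitor results cause trouble when primary nucleation supplies active oligomers and the inhibitor neutralises them afterwards. Their disappearance then gets credited to blocked fibril surfaces. The usual warning is a loss of activity much greater than the kinetic effect can explain.

Your unseeded monomer stays at buffer level throughout, so there is no detectable primary population to misassign in this time window. The seeds themselves are also inactive. Activity needs monomer and fibrils together, grows as fibrils accumulate, and falls as predicted when secondary nucleation slows.

Go ahead with the ordinary analysis. Subtract the buffer background, plot event counts against fibril mass, and compare treated and untreated samples at each reaction's own half-time, so that a simple delay is not counted as suppression. Show the predicted reduction beside the observed one, with replicate uncertainty and both controls.

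You can write that the membrane-active oligomers arise mainly by secondary nucleation under these seeded conditions. Keep the words "membrane-active", since the vesicles cannot report on other species.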